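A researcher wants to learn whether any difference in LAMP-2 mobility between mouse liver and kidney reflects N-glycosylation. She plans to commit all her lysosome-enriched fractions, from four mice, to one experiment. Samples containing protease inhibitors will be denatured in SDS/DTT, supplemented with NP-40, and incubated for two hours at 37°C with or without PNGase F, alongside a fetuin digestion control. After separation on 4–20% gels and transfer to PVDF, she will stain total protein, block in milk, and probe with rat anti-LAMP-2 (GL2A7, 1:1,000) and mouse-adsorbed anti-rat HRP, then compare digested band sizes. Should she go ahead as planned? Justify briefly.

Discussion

The comparison requires that PNGase F removes the N-glycans and that the stripped protein can then be seen. If liver and kidney bands converge after digestion, N-glycosylation explains their original difference. A remaining gap would point to something else, such as O-glycans, which is a legitimate answer to her question rather than a design fault.

Consider digestion first. LAMP-2 is densely glycosylated, but SDS and DTT expose its sites, and NP-40 protects the enzyme from the SDS. Two hours is ordinarily sufficient, and fetuin will reveal an inactive enzyme. Proteolysis is another candidate in fractions rich in cathepsins, but denaturation, inhibitors and the incubated enzyme-free samples cover it reasonably well. The gradient gel also spans both the mature protein, around 100 kDa or more, and a core expected near 40 to 50 kDa.

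That leaves detection. Every conclusion rests on one monoclonal antibody, and nothing stated shows that GL2A7 recognises reduced, deglycosylated LAMP-2 under her conditions. Carbohydrate makes up over half the mature molecule, and digestion both removes it and converts each occupied asparagine to aspartate. An epitope involving those sites could be lost, while one depending on the luminal disulfides could be weakened by DTT. The antibody may well work, but fetuin cannot establish that, and a total protein stain cannot identify LAMP-2 in a complex fraction. Blank digested lanes would leave her with no sizes to compare. Reprobing might rescue the membrane, but she would have no material left from four mice with which to change the preparation.

She should therefore not commit everything yet. She should first take a small aliquot, or spare crude mouse tissue lysate, through the exact protocol with and without PNGase F, and proceed once a clear, downshifted band appears, substituting an antibody against a LAMP-2 peptide if it does not. Failure is less likely than success, but it is plausible enough to justify one small blot before using up all the fractions.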